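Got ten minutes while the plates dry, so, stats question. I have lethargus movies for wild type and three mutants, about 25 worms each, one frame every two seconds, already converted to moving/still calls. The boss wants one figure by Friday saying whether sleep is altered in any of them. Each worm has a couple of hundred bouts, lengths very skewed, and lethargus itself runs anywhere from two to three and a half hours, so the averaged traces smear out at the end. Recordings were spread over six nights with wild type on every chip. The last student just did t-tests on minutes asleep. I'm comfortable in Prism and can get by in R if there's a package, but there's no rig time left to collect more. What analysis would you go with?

I'd use fraction of lethargus spent quiescent, one value per worm, in a mixed model with chip as a random effect. Minutes asleep confounds sleeping less with having a shorter lethargus, and plain t-tests ignore night-to-night variation.

- Define lethargus onset and exit by one rule for every worm, and exclude incomplete recordings.
- In R, use lme4 to fit `lmer(fraction ~ genotype + (1|chip))`, giving each chip run a unique ID. Then `emmeans(fit, trt.vs.ctrl ~ genotype)`, with wild type as the first level, gives three adjusted comparisons. Prism's two-way ANOVA on genotype and night, main effects only, with Dunnett's test is a good substitute.
- Analyse lethargus duration and each worm's log median bout length the same way, as secondary measures. Don't pool bouts, because your n is worms.
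- Also compare each worm's slope of log sleep bout length against log preceding motion bout length. Worms normally sleep longer after longer activity, and this can fail without changing totals.
- Fix the smearing by rescaling each lethargus from 0 to 100% and averaging in about 20 bins.

For the figure, show those traces beside dot plots of quiescent fraction and duration, coloured by night, with each mutant's difference from wild type and its 95% confidence interval. Add a bout panel if sleep looks fragmented, which can happen with normal totals. For any mutant that isn't significant, the interval tells your boss how large a change you could have missed. If that strain wasn't outcrossed, don't rule out the gene yet, since background variants can mask a sleep defect.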